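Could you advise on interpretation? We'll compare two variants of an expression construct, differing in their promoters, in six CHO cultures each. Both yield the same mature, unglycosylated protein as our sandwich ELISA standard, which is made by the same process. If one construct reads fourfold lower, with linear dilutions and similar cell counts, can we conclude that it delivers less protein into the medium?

Two variants on one curve make me ask whether the detector sees both equally, since a poorly detected form looks scarce. Spectroscopists can miss a whole molecular state, possibly because their light pulse can't ionise it. In a sandwich ELISA, a protein variant can read fourfold low although each antibody binds it well, possibly because capture alters the detection site. Such variants need their own standards.

That requires a difference between the molecules in the wells, however. Your difference lies in the promoter, and both cultures supply the very protein you calibrate with. So yes, the lower reading would mean less protein. Use your single curve and take the stronger construct forward.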